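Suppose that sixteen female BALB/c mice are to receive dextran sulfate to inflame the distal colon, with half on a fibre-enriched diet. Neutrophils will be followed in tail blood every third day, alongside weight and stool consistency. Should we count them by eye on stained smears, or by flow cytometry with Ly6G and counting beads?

The second method lets one marker decide what a cell is. That inflates a count when the sample contains other cells bearing the marker, of a kind never examined when it was declared specific. A colitis experiment brings such cells to mind: distal colonocytes express Ly6G strongly even in health, although proximal ones show little or none. Counts in colon tissue therefore need an independent marker and exclusion of epithelium.

For colonocytes to be miscounted, however, they must be in the tube. These samples are blood, where Ly6G is a well-established neutrophil marker.

Choose cytometry, which examines far more cells than a smear count. Gate live, single Ly6G-positive leukocytes as usual, and use the beads to calculate neutrophils per microlitre.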